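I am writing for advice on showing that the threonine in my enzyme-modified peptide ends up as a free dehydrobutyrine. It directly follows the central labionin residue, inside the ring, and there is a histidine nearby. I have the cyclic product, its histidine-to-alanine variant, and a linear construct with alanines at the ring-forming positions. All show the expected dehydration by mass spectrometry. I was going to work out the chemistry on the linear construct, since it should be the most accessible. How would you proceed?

Start with the cyclic alanine variant and run the linear construct beside it. Linear dehydrobutyrine is a poor Michael acceptor, so optimizing on it would push you toward harsh conditions that hide the difference. Labionin can strongly activate this position even with a quaternary carbon next door, probably through local distortion. The alanine variant also avoids enzymatic histidine addition, which consumes the alkene without a mass shift.

1. Confirm closure through absent iodoacetamide labeling and sparse fragmentation inside the ring. Identify labionin by hydrolysis, derivatization and LC-MS.
2. Incubate 10 µM peptide at 37 °C in 20 mM Tris, pH 8.0, containing 10 mM β-mercaptoethanol.
3. After one and five hours, divide the +78.01 Da signal by the sum of adduct and parent signals, assuming they ionize alike.

Expect roughly a third of the cyclic variant to react in an hour and most by five, with perhaps nothing from the linear construct. Those estimates come from a single scaffold, so rely on your own time course. One accumulating adduct need not signal dehydroalanine, and a blank linear result does not exclude dehydrobutyrine.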